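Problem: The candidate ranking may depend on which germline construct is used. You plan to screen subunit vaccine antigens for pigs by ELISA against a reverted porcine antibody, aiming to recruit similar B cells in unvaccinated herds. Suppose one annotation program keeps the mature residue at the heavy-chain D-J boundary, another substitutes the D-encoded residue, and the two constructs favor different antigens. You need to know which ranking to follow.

Possible cause: Both constructs may misrepresent the herd's precursors. A third residue can dominate an ambiguous junction position. This is established for human loops resembling that of the HIV antibody PG9, so check it in pigs.

Action:

1. Collect deep heavy-chain repertoires from several unexposed animals.
2. Make a search pattern running from the D motif to the end of CDR3. Revert clearly templated residues, permit either version at mutated D positions, and let the disputed position match anything.
3. Search CDR3s of the same length without restricting the V-D junction.
4. Tally residues, scoring each clonotype once per animal. Repeat with each animal left out, and report thin counts or near-ties as uncertain.
5. If the winner differs from the residue you screened with, compare two constructs differing only there. Repeat the screen with the winner if their binding differs.

This produces a serviceable reagent, without proof that the antigens it selects will be better. Follow the ranking given by the commonest residue, and verify the leaders against assorted natural precursors, because one construct cannot vouch for them all.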